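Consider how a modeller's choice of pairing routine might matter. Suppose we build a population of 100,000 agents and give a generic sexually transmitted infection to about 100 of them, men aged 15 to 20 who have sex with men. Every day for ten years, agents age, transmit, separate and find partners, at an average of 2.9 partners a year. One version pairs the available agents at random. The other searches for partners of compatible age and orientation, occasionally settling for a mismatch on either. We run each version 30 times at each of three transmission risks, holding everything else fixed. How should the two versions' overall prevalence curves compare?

An epidemic grows when infected agents pair with susceptible ones, so the comparison turns on who those partners are. Under random pairing, about 99.9% of the initial candidates are uninfected, and infection immediately reaches all ages and both sexes. Under compatible pairing, the first cases mostly meet other young men who have sex with men. That group plausibly numbers only a few hundred, so many partnerships join two infected agents. Further spread depends on overlapping age preferences, ageing and occasional mismatches.

One concern is that the concentrated seeding manufactures the difference. It should certainly enlarge it, because only the compatible version has a subgroup to escape. However, both versions share that start, and confining infection is a real consequence of the pairing routine. Even after escape, age matching makes infection move through neighbouring cohorts, depleting susceptible partners locally. To reverse the ordering, matching would have to create something like a highly active core that sustains transmission where random mixing cannot, and nothing described does so. Scattered seeding would probably narrow the gap, perhaps greatly, so its size should not be generalised to other starting conditions.

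Another concern is that searching could leave more agents single, slowing spread merely by reducing contact. With mismatches accepted and both versions averaging 2.9 partners a year, that contribution should be small.

Random pairing should therefore give an earlier, steeper rise and higher overall prevalence through most or all of the ten years, provided transmission is sufficient for growth. At a low risk, both curves may stay near the initial 0.1% and differ little in absolute terms. At higher risks, the random curve should pull clearly ahead, while the compatible curve lags and varies in take-off time between runs. If the highest risk brings random pairing to saturation, the gap may narrow late as the compatible version catches up.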